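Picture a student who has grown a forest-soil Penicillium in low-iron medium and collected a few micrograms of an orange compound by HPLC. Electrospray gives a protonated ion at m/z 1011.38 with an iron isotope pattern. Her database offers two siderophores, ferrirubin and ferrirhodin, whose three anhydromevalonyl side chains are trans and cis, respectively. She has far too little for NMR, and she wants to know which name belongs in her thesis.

Most people would fragment that ion, but the two iron complexes give similar spectra. She should first remove the iron with 8-hydroxyquinoline, then fragment the protonated ligand at m/z 958.47. The trans ligand expels an internal hydroxyornithine residue, 130.074 Da, while keeping all three acyl groups, giving a strong peak at 828.399. The cis ligand mainly sheds successive acyl groups of 112.052 Da. She should measure the loss accurately, because cis also weakly loses acyl plus water, 130.063 Da. Few compounds underpin this rule, so an intermediate pattern calls for standards.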